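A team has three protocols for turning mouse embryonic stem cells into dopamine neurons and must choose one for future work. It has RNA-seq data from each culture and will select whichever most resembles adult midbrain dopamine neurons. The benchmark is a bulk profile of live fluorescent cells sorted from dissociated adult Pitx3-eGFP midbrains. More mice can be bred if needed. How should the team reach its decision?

Question 1. Most people would first correlate each culture with the benchmark and take the highest score. Why might that select the wrong protocol?

Answer. The benchmark may reward unwanted neurons. Pitx3 also labels cells with little dopamine transporter (Dat, Slc6a3), roughly half of which lack dopamine machinery. Although Dat-low cells are only around a tenth of the labelled population, they can exceed half after isolation. A culture containing glutamate and GABA neurons could therefore outscore a purer one. Viability gates will not remove healthy labelled cells.

Question 2. How should the benchmark be rebuilt?

Answer. First define the desired product. If it is classical Dat-high neurons, record that Th-positive, Dat-low subtypes are left out. Count GFP, TH and Slc6a3 overlap in age-matched sections across the midbrain, taking in the midline.

Then make the essential change by crossing in a Dat-Cre-driven red reporter. Gate on scatter, singlets and live nucleated cells, and collect only those with both colours. Without that cross, index-sort and sequence single cells, summing each animal's counts from clusters that co-express Th, Slc18a2 and Slc6a3. Keep Dat-low clusters separate, and trust a GFP brightness gate only if the index data support it. Relabel the old benchmark as Pitx3-expressing neurons.

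Question 3. What must be verified before the protocols are ranked?

Answer. Assess individual cells from the new sort, since bulk Th enrichment cannot establish purity. Count Th-negative cells carrying Nxph4 and Slc17a6, or Gad2 and Slc32a1, remembering that some Th-positive neurons share these markers.

Next compare each group's sorted fraction, s, with its tissue fraction, t, using relative recovery = [s/(1−s)]/[t/(1−t)]. Evidence for any standard value is slight, so the team must measure its own. Weight the target subtype profiles by tissue abundance for a representative benchmark. If losses are heavy, consider sequencing nuclei and check again. Only then should the cultures be scored.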